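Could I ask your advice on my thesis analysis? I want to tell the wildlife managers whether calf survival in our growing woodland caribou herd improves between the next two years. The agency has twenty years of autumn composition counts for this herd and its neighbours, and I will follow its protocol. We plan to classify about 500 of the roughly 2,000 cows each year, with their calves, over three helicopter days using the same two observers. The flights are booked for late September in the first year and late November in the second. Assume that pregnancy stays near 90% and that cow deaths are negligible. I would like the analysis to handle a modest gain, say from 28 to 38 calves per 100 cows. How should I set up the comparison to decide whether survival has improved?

My first thought is to compare two calf:cow ratios, so I want to know what else could move them. Pregnancy and cow deaths are covered by your assumptions, and keeping the same observers limits differences in classification. A large cohort of young, nonbreeding females could dilute the ratio in a growing herd, but not if that 90% applies to all the cows you count.

Could the sample be too small? Treating each cow as having one calf or none, the variance of the difference is (0.28 × 0.72 + 0.38 × 0.62)/500 = 0.00087, whose square root is about 0.030. Your gain would be 0.10/0.030, or about 3.3 standard errors. If grouping doubled the variance, that would fall to 3.3/1.41, or about 2.3, so detection is plausible but not assured.

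The dates are harder to dismiss. Your first survey measures survival to late September, and your second measures survival through two more months. Most calf deaths come early, but nothing here makes autumn losses negligible. If, for illustration, 15% died in that interval, 38 calves would become 38 × 0.85, or about 32, hiding over half your gain.

Would that merely make the test conservative? I can't count on it, because groups change after the rut, while snow and calf growth alter detection and classification, possibly in either direction. Year and season are completely confounded. The agency's records could supply a correction if they include repeat counts within autumns, but twenty years of counts labelled autumn don't establish that the months are interchangeable.

So I would rebook the second survey for late September, over the same area, and define the outcome as survival to that date. I would record cows and calves by group, estimate the difference in ratios, and obtain a 95% interval by resampling whole groups within each year. I would report improvement if that interval lies above zero, and call an interval spanning zero inconclusive. I am confident that the dates need matching, and expect you would then detect a true ten-calf gain more often than not.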